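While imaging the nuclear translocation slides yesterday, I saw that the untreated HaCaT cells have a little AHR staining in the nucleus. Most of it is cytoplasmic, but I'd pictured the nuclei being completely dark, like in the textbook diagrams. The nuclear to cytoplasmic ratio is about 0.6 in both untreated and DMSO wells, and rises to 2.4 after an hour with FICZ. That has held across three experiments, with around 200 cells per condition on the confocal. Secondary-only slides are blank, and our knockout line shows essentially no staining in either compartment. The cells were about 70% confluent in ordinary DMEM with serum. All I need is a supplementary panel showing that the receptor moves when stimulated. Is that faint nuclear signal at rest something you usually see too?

Yes, faint nuclear AHR at rest is normal, including in HaCaT cells. The receptor continually shuttles between cytoplasm and nucleus, and ordinary medium with serum contains low levels of agonists, including tryptophan derivatives. Textbook diagrams simply leave that baseline out.

Your controls make the result convincing. The blank knockout shows that the staining is specific, the matching untreated and DMSO ratios show that the vehicle isn't moving the receptor, and a fourfold shift across three experiments is clear translocation. You already have what you need for the panel.

I'd show DMSO and FICZ as single confocal sections, with AHR in greyscale beside a merge with the nuclear stain and a scale bar. Add a knockout image if there's room. Use identical display settings throughout and leave the faint nuclear signal visible. Beside the images, plot individual cell ratios in a pale colour with the three experiment means on top. If you include statistics, a paired t-test on the log-transformed experiment means is suitable, with n equal to three.

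The legend could read: "AHR was predominantly cytoplasmic in vehicle-treated HaCaT cells and accumulated in the nucleus after one hour with FICZ, with the nuclear to cytoplasmic ratio rising from approximately 0.6 to 2.4."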